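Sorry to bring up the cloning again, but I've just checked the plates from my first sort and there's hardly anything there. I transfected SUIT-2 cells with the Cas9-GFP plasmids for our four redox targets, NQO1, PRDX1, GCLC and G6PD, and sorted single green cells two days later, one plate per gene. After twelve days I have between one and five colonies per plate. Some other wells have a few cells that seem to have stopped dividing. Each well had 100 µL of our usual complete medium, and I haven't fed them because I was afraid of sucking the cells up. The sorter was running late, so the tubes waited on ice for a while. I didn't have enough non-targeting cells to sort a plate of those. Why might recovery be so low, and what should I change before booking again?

With all four plates affected, my best bet is that stressed cells struggled to grow alone in plain medium. A gene-specific effect is less likely, though you need the non-targeting plate to be sure. Not feeding for twelve days is unlikely to be the main cause unless the wells dried down.

I'd make these changes, in order of priority:

- Give single cells more support. Sort into 150 to 200 µL of 50% filtered conditioned medium with 20% serum overall. Fill the outer wells with PBS, and exchange half the medium gently each week.
- Reduce sorting stress. Use a 100 µm nozzle at low pressure, a viability dye and a moderate GFP gate, since the brightest cells often recover poorly. Harvest only when the sorter is ready, into buffer with 2% serum and HEPES.
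- Check that cells land in the wells. Have the operator verify alignment on a plate lid and use single-cell mode. Look for cells the next day.
- Protect the vulnerable knockouts. G6PD nulls may grow slowly, and GCLC nulls are unlikely to clone in plain medium. Give the GCLC cells fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol from transfection onwards, refreshed every two to three days. They can die by apoptosis, so a ferroptosis inhibitor may not save them, and glutathione alone or its ethyl ester may not suffice. Results vary between labs, so compare null recovery with and without the supplements.

Before rebooking, plate untransfected cells by limiting dilution at one cell per well in usual and enriched medium, and count colonies at 10 to 14 days. About a third of wells will be empty by chance. Poor growth only in usual medium implicates the medium, while good growth in both points to transfection or sorting. If both are poor, test for mycoplasma and try a fresh vial.

Next time, sort three or four plates per gene, plus non-targeting cells, and collect the remaining green cells in bulk. You can check editing in those pools and clone them by dilution after a week's recovery if the plates fail.

Meanwhile, top up your existing wells with 100 µL, supplementing the GCLC plate, and give them another week or two. Those colonies are worth genotyping.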